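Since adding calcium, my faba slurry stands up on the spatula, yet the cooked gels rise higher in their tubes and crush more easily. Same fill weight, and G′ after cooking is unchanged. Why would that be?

Most likely you're trapping air. Calcium aggregates the protein into a weak gel, and a slurry that stands on a spatula is stiff enough to stop bubbles escaping. They expand and merge during cooking and the gel sets around them, so the same weight stands taller. Each hole then acts as a starting point for a crack. G′ is measured at strains too small to open cracks, so it can stay unchanged, especially if a stiffer matrix offsets the voids or the rheometer sample lost air during loading.

The quickest check is to slice a gel lengthwise beside a calcium-free control and look for holes with a hand lens. Weigh a cylinder of known size from each as well. At equal weight and diameter, a gel that is 10% taller contains roughly 9% extra gas by volume. Marking the fill height before cooking shows how much rise comes from mixing and how much from heating.

For the next batch, degas the slurry while it's still thin, at around 500 to 1,000 g for two or three minutes, and gently remix anything that settles. Then add the calcium as a solution with slow stirring below the surface, and fill from the bottom with a syringe or piping bag. Don't count on spinning the filled tubes, because even a weak gel can hold bubbles through a brief spin. Degassing first may not cure it either, so slice again to check that the holes have gone. A vacuum mixer is worth trying if they persist. If you're using calcium carbonate, it can also release carbon dioxide in an acidic slurry, so try chloride or lactate instead.

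If height and density return to normal but the gels still crush easily, calcium is probably also making a coarser, more brittle network, which often looks grainy and weeps. Soluble calcium salts lower the pH, so match it to the control first, then try half and a quarter of the dose. If you need the full amount for fortification, a poorly soluble salt such as tricalcium phosphate thickens much less. Compare fracture stress and strain on equal-sized cylinders, since G′ won't track this problem.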